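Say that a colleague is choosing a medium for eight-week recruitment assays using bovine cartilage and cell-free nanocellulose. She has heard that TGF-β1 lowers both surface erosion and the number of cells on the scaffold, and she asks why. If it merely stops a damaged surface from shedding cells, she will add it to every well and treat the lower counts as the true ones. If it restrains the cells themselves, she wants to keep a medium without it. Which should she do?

The cause is unknown, and writing out the count shows why it cannot settle the matter. The scaffold starts empty, so its final cell number is

N = A + D − L,

where A is arrivals, D is cells added by division, and L is losses.

If erosion releases cells that reach the scaffold, protecting the surface would lower A. If TGF-β1 directly slows movement or proliferation, including that of cells from the cut edge, it would lower A or D. Either possibility gives a smaller N beside a smoother surface. It follows that she cannot credit a low count to protection, and that adjusting N for erosion could remove real inhibition.

N also says nothing by itself about the state of the tissue, so a high count could favor a deteriorating culture. Each section therefore needs a second measurement, a blinded erosion grade E, running from 0 for smooth to 3 for complete surface loss. Since the effect is not consistent across labs, she should check how N varies with E among her own animals, within each medium and harvest.

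She should keep both media, one plain and one with 10 ng/ml TGF-β1, and interpret unadjusted N and E side by side.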